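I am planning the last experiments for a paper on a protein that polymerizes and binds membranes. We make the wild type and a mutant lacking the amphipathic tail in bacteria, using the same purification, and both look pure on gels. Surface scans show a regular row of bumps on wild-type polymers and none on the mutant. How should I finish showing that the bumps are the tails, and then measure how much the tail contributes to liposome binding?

Both aims depend on whether your proteins already carry lipid, so measuring that in each construct matters most. Salt leaves hydrophobic contacts intact, and bacterial lipid can apparently persist through detergent lysis and successive affinity columns without showing on a gel. Lipid attached to the tails would share their spacing and be lost in the mutant, just as the tails are.

1. Scan both constructs with no lipid added. Watch for bumps that merge or spread into patches about 4–5 nm thick. Compare their volume with the tail's, about 1.2 nm³ per kDa, allowing for broadening by the probe.
2. Extract every batch and a buffer blank with chloroform and methanol. Use thin-layer chromatography or mass spectrometry to seek phosphatidylethanolamine, phosphatidylglycerol and cardiolipin. Also test for leftover detergent, which could make bumps of its own.
3. Wash the organic phase and measure its phosphorus, since total phosphate would include any bound nucleotide. Establish recovery with a lipid spike and the detection limit with standards. Calculate r = moles of phospholipid ÷ moles of protein complex.
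4. If lipid is present, wash the immobilized protein with a dialyzable detergent such as CHAPS before cleaving the tag. Remove the detergent, remeasure r and verify that the complex is intact.
5. Scan again. Bumps that leave intact polymers and reappear when you supply lipid strongly support a lipid assignment.
6. Compare liposome binding only when r is low and similar in both constructs, ideally below the number of binding sites. Check whether stripping shifts the apparent affinity. Occupied sites could weaken wild-type binding and hide part of the mutant's defect, although that possibility is untested.

These are standard procedures, but they need validating for your protein. Until you have chemical confirmation, describe any merging, tail-dependent bumps as putative co-purified lipid clusters. If sensitive assays find nothing and the bumps stay tail-sized, your protein interpretation is the better one.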